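When does a correct measurement give a wrong amount?

Infrared analysis can correctly detect polymer in a cellulose sample and still greatly overstate how much is chemically attached. Separate polymer particles become trapped as the cellulose precipitates, and washing cannot remove them.

A gel can correctly show that a ligand frees DNA and still overstate release from a protein's binding site, because DNA spared from nonspecific precipitation joins the same band. Both readings merge two origins.

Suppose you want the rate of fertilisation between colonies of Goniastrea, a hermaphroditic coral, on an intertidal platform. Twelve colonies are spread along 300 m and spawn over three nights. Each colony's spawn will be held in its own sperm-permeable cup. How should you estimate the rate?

Counting embryos would also merge origins, inflating the one you want.

| System | Total | Wanted | Also counted |
|---|---|---|---|
| Cellulose | Polymer signal | Attached chains | Trapped particles |
| Gel | Free DNA | Released DNA | Unprecipitated DNA |
| Coral | Embryos | Outcrossed | Possibly selfed |

Isolated colonies could thus seem connected. In the related Platygyra, a few percent fertilisation can be all selfing even when sealed controls show none, and selfing can begin hours late. Suspect this here, and settle it with offspring genotypes.

Score cups and same-colony sealed controls at three and six hours. Genotype larvae and all nearby adults at several hundred SNPs. Selfed larvae should carry only maternal alleles and retain about half their mother's heterozygous loci. Report total fertilisation multiplied by the outcrossed fraction.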